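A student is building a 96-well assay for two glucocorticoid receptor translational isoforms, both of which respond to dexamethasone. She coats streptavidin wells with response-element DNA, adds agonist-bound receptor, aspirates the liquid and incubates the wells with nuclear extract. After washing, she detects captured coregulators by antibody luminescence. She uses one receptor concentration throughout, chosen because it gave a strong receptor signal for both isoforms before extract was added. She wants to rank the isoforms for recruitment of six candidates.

The receptor concentration was chosen from DNA binding alone, before any coactivator was present.

Question 1. Why could that distort her ranking?

In wells, as on beads, adding factor may reduce coactivator capture, even with DNA to spare and unbound factor aspirated. Similar DNA binders can have optima several-fold apart, so her concentration might suit one isoform and overload the other.

Question 2. How should she choose concentrations?

She should run a twofold dilution row for each isoform through every step, with receptor-free wells and otherwise fixed conditions. Parallel wells should measure an established shared coactivator such as SRC-2, a second coactivator and receptor remaining after the last wash. For each isoform, she takes the lowest concentration giving near-maximal SRC-2 above background and confirms good capture of the second coactivator. If an end well is best, she extends the row.

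Question 3. What should she report?

She should give absolute signals and (candidate − receptor-free signal) / remaining receptor from three independent assays at each optimum, checking differences at flanking concentrations and in cells. Her curves belong in the report too, since evidence for overloading is limited.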